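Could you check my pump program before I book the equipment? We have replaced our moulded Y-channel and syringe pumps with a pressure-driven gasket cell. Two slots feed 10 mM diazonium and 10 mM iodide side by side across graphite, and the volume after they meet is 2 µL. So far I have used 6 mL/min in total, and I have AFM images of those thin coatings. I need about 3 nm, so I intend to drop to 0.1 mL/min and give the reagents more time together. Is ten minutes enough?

Probably not, and I would change the flow first. Your cell's volume divided by total flow is currently 0.02 seconds, and your proposal makes it 1.2 seconds. You could jump straight over the best range and get a monolayer. Whatever drives the liquid, making radicals from these reagents also makes iodine. Where trapping dominates, radical concentration is roughly production rate divided by k[I₂], with k around 10¹⁰ M⁻¹ s⁻¹, so accumulating iodine can outweigh better mixing.

Set the pressures to deliver totals of 0.2, 0.6 and 1.8 mL/min, and run each for five minutes. This brackets 0.2 seconds, which is only a first guess from a different geometry. The iodine explanation is itself inferred from kinetics and modelling.

Scratch each film to graphite and compare AFM heights at an identical distance from the slots and side walls. Extend the series until thickness falls on both sides of your best setting.

Then leave the pressure there and increase the duration. Later layers grow slowly, so fill the reservoirs for roughly two hours.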